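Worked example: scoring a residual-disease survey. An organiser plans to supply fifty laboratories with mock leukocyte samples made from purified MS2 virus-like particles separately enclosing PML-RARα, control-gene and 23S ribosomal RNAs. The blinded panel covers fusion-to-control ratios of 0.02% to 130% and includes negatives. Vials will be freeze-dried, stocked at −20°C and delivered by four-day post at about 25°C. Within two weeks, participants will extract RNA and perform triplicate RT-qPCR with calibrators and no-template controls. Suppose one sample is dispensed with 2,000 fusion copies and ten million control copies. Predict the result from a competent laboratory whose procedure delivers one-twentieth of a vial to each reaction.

One-twentieth of the vial contains nominally 100 fusion copies and 500,000 control copies, a ratio of 0.02%. Even if extraction and reverse transcription together recovered only a fifth, about 20 fusion templates would remain per reaction, so sampling would cause scatter but almost never an empty well.

The fluorescence reports amplifiable sequence, whether that began as RNA or DNA. Expression plasmid carried over from particle production could therefore give a signal even if the RNA were absent, while no-template controls stayed clean. However, the capsids allow free DNA to be digested during purification, and any remainder is diluted along with its particle stock. To shift the ratio twofold, DNA would have to rival the cDNA from one stock, which is unlikely for properly purified particles. A reaction without reverse transcriptase on each stock would confirm this. The 23S RNA supplies bulk background and lacks the fusion junction, so it should not imitate the target.

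Decay in the post could hide the signal, but encapsidated, freeze-dried RNA should tolerate four days at 25°C. Both targets also occupy the same kind of shell, so storage and extraction losses should largely cancel in the ratio.

A competent laboratory should therefore report PML-RARα detected in all three wells, at about 0.02%, with roughly twofold variation being plausible between procedures. The fusion should cross threshold about 12 cycles after the control if the assays perform similarly. Negative panel samples should show the control gene without fusion signal, and no-template controls should show neither.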